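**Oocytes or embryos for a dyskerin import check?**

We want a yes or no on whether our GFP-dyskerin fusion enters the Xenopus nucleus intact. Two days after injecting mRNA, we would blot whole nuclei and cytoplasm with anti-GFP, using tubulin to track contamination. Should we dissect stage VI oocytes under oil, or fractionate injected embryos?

**Best answer**

You are adding fresh protein to a cell whose structures are already built, which can mislead when it must take a place held by a long-term occupant. Tagged dyskerin is a case in point. It shows no detectable accumulation in oocyte nucleoli, unlike Gar1 and Nhp2, probably because its sites are full and turn over slowly. Nucleolar work on it belongs in embryos.

That only matters, though, if the readout distinguishes nucleoli from nucleoplasm. Your blot pools them. The fusion may well stay out of every nucleolus, but it will be in the nuclear lane either way.

Use oocytes, whose nuclei come out cleanly by hand. Inject about 1 ng, wait your two days, dissect under oil to retain soluble protein, and look for a full-length band in tubulin-free nuclear samples.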